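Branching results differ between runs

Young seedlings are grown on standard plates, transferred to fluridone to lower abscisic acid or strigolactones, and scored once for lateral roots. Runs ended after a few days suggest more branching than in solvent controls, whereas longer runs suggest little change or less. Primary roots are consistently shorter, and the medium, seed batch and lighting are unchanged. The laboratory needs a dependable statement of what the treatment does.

Such results arise because each root contains tissue with two histories. The part present at transfer makes extra laterals, apparently driven by an auxin rise on the first day. The part formed on the inhibitor makes far fewer. As controls keep branching along their new growth, the treated plants' early lead in total number can vanish. Density adds the complication of shortening, and examining new growth alone overlooks the real gain.

Use this procedure, giving priority to the first two steps.

1. Record the tip position on the plate at transfer and collect images every day. On unmarked plates, reconstruct it from starting length.
2. At about three to four days, score the older and newer parts independently. Give lateral number and length for each beside the corresponding solvent values. A surplus on the older part is no length artefact. Primordium staging will tell initiation from accelerated emergence.
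3. Express overall density as emerged laterals divided by the length between the root–shoot junction and the youngest emerged lateral.
4. Supply abscisic acid or the strigolactone analogue GR24 with the inhibitor, and expose mutants in those pathways to it. Expect little recovery of elongation and ordinary mutant responses, which would argue against either hormone being the main cause.
5. Harvest roots apart from shoots for auxin measurement at 8 to 24 hours. Resistance in auxin mutants is supporting evidence, chiefly for elongation.
6. Verify the target. A second phytoene desaturase inhibitor should copy the response, or a resistant enzyme variant should suppress it.
7. Include retinal at about 20 µM and look for reversal in both parts. Assess elongation by day two, as that rescue fades by day three. Retinal depletion and its suggested role in auxin breakdown remain unproven.

The schedule rests on one Arabidopsis plate system, so check it against your daily images. Seedlings germinated on the inhibitor cannot be divided this way.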